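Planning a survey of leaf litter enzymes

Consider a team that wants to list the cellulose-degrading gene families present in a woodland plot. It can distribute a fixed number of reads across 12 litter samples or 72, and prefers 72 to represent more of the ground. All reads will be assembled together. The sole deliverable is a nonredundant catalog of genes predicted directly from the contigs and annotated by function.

Thin sampling becomes a concern when contigs must be sorted into genomes by coverage. In simulated communities, CONCOCT, MaxBin and MetaBAT sort less accurately as a fixed budget is shared more widely, although laboratories' results vary and such projects should simulate their own designs.

This catalog involves no sorting into genomes. Gene recovery depends on coverage in the combined assembly, and both designs supply the same number of reads. The team should sequence all 72 samples, co-assemble, predict genes, remove redundancy and annotate as usual.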